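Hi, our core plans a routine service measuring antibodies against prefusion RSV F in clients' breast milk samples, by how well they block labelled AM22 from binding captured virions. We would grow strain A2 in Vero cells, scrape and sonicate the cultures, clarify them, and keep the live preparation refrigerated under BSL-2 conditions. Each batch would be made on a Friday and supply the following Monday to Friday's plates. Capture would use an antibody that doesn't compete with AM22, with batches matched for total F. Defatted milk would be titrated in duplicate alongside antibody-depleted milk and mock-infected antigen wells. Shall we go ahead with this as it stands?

I need the captured antigen to present a reasonably constant amount of prefusion F, because that is what AM22 recognises. Blocking assays usually get that constancy from an engineered, stabilised trimer. Here I have wild-type F on virions and cell debris.

Some worries fall away quickly. Growth in Vero cells can truncate G, but I am measuring binding to F. The capture antibody doesn't compete with AM22. Defatting and antibody-depleted milk address matrix interference, mock antigen reveals binding to cell material, and BSL-2 is appropriate.

The age of the antigen is harder to dismiss. Native prefusion F is metastable and flips irreversibly to the postfusion form. RSV keeps poorly in the refrigerator, and scraping and sonication may leave a variable starting mixture of conformations. This material would be three days old on Monday and seven by Friday. I don't know the conversion rate in this buffer, but I cannot assume it is negligible over that interval. Matching total F won't help, since converted protein still counts towards the total while losing the AM22 epitope.

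Would expressing inhibition relative to each plate's unblocked signal rescue it? That corrects the scale, provided enough signal remains. But fewer prefusion sites narrow the assay window and can alter how much antibody is needed to block them, while postfusion F can absorb antibodies that recognise both forms. The same milk could therefore give different titres on different days. Duplicates would share the error, and neither the depleted milk nor the mock wells would show whether a positive titre had shifted.

I wouldn't launch this as it stands, because there is a real risk that clients' results would depend on batch and weekday. I would replace the virions with commercial prefusion-stabilised F trimer, stored as frozen single-use aliquots, and run a reference antibody titration on every plate with acceptance limits for its midpoint and the unblocked AM22 signal.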